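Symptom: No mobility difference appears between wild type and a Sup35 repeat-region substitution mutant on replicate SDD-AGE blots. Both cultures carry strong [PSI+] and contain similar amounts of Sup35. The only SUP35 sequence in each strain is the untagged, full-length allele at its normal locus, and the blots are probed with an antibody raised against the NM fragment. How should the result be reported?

These smears arise when SDS-resistant polymers separate by size in agarose, so overlapping smears normally mean similar size distributions. That reading becomes unsafe when the cells also express a tagged NM fragment, which can join the polymers and conceal a mutation's effect, even from one matched, native-promoter copy.

Here, the cells make only full-length, untagged Sup35. NM was merely the antigen used to raise the antibody, which meets the sample after transfer and cannot influence aggregates in the cell. This is already the direct comparison, and there is no tracer to remove or validate.

Proceed as usual. Compare lane profiles from the same gel at unsaturated exposures, and report that the substitution causes no detectable change in aggregate size in this prion variant and strain background.

Keep the statement within the resolution of the gel. If you also want to claim that fragmentation is normal, follow seed recovery after guanidine depletion in these same strains. The size result can be reported as it stands.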